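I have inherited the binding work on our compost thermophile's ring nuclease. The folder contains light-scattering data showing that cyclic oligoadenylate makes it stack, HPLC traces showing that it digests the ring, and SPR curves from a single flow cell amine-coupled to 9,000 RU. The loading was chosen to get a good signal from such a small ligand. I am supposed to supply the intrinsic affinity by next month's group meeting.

My instinct says that sandwiching the ligand should make this surface overstate affinity. But stacking also switches on cleavage, and products washing away would look like dissociation. The KD would be inflated by roughly 1 + f × kcat/koff, with f being the share of bound ligand in active oligomers. A tight binder's koff is tiny, so even a thermophile idling at room temperature could be off by well over tenfold.

What I need most is less protein on the chip. I'll couple six twofold dilutions starting at 1 µM, checking that each leaves measurable signal. Every surface gets the native ring and a non-cleavable analogue, whose stability with enzyme I'll confirm by HPLC.

Then I'll plot fitted KD against immobilised RU. If the native value drops and levels off as loading decreases, while the analogue stays flat and agrees with that plateau, I have my answer. Without a plateau, I can claim only an upper bound. If both move, I'll examine mass transport and avidity. On-chip cleavage is an inference from one enzyme, so I need these controls before blaming it.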